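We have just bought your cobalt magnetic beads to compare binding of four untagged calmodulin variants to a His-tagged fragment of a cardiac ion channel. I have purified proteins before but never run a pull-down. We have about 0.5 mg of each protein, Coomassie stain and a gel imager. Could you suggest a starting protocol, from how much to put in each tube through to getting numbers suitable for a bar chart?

I would start with 2 µM channel fragment and 2 µM calmodulin in 250 µl, about 8 µg of calmodulin per tube. Use 25 mM HEPES pH 7.4, 150 mM NaCl, 10 mM imidazole, 0.02% Tween-20 and 1 mM calcium chloride throughout. Avoid DTT, EDTA and EGTA, which damage cobalt beads. Include each variant without bait to measure background, and one tube of bait alone.

Save an input sample and incubate for 30 minutes at room temperature. Add enough equilibrated beads to capture twice your bait, going by their stated capacity, and rotate for 15 minutes. Wash three times with 500 µl, quickly and with identical timing. Elute in 25 µl of buffer containing 300 mM imidazole and run half on a 15% gel. Adding 5 mM EGTA to the gel samples keeps calmodulin's calcium-dependent migration consistent.

Stain, image without saturation and measure background-subtracted bands, including a calmodulin dilution series to check linearity. Subtract the no-bait signal and express bound calmodulin relative to wild type on the same gel. Plot the mean, standard deviation and individual points from three independent experiments, with recovered bait alongside. Divide calmodulin by bait only if the bait bands match the bait-only lane apart from random scatter, since binding can sometimes increase bait recovery, and dividing would then shrink real differences.

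Pilot wild type first to check that bait and calmodulin separate. If all variants later look alike, lower the concentrations and increase the volume, since saturation hides differences. Very tight binding or calcium-free comparisons are better handled by fluorescence anisotropy.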